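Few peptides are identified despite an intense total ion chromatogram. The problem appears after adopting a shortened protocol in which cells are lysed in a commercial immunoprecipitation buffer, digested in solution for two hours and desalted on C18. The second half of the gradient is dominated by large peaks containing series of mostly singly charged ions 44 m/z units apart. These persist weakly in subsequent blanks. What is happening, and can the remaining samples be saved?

This is almost certainly detergent from the immunoprecipitation buffer, probably NP-40 or Triton X-100. Their polyethylene glycol chains give ladders 44 Da apart and suppress peptide ionization. C18 concentrates them alongside peptides, so repeating the desalting won't help, but the samples can probably be saved.

- For undigested lysate, use SP3. Bind protein at a 10:1 bead to protein mass ratio in 50% ethanol, wash three times with 80% ethanol, and digest in a fresh tube. Without beads, use methanol/chloroform precipitation.
- For existing digests, use strong cation exchange tips. Load below pH 3 in low salt, wash thoroughly with acidified 50% acetonitrile to remove the uncharged detergent, elute with 5% ammonium hydroxide in 50% acetonitrile, and dry. Detergent removal spin columns are simpler, but can lose dilute peptides.

Check the buffer's ingredients to confirm the source, without injecting it. If no such detergent is listed, run a preparation blank omitting the buffer to look for PEG from plastics or reagents.

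Pause injections, replace the trap, and wash the column to waste with an isopropanol-rich solvent. If blanks still show ladders, clean the source and replace the column.

Once a standard digest passes, test one rescued sample before committing the rest. Check its missed cleavages too, because protease inhibitors in the lysis buffer may have impaired digestion.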